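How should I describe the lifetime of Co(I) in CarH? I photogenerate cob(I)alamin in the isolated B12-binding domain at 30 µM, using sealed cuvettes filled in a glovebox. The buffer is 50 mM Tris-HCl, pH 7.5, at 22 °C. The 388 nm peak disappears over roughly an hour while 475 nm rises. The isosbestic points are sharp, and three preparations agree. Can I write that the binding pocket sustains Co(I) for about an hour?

Not yet, because that hour describes CarH in Tris, where Co(I) becomes Co(II) faster than in phosphate. Sharp isosbestic points and agreeing replicates cannot expose a buffer contribution shared by every run. Exchange some protein thoroughly into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, and measure it beside the Tris sample at matched pH, ionic strength, temperature, degassing and illumination. For exponential traces, fit A(t) = A∞ + ΔA·exp(−kt) and quote ln(2)/k with each set of conditions. Use phosphate to preserve Co(I), and regard even that half-life as a lower bound on the pocket's ability.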